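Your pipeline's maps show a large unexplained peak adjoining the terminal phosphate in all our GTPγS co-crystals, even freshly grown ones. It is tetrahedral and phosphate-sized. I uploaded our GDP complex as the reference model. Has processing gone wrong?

Your processing is almost certainly fine. The peak is very likely the gamma thiophosphate of GTPγS: your reference contains only GDP, so the extra group appears as positive difference density next to the beta phosphate.

Replace GDP with GTPγS (ligand code GSP), fit it and refine again. The peak should disappear. Place the sulfur in the strongest terminal lobe, with a bond to phosphorus of about 1.9 to 2.0 Å, compared with 1.5 Å for oxygen.

Check the magnesium and its waters too, along with switch I and II if your protein has them, since these may need rebuilding from the GDP conformation. Then use the refined model as the reference for your other co-crystals, keeping the same free reflections for isomorphous datasets.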